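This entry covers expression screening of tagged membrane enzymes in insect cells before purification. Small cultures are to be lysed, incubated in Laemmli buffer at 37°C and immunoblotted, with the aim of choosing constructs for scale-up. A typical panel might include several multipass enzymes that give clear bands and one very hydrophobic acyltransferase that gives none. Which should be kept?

1. Keep the positives and their 37°C protocol, since it already detects them.
2. Hold the blank construct too. In Plasmodium lysates, a very hydrophobic protein can be undetectable after 37°C treatment but visible after room-temperature incubation, even as other multipass proteins blot normally. This derives from unpaired bench observations of one protein, so regard temperature as an untested suspect in insect cells.
3. Make one fresh lysate with protease inhibitors and digest with DNase I, because DNA thickens unheated samples.
4. Add an equal volume of 2X Laemmli buffer and divide it between room temperature and 37°C, initially for 45 minutes. Sharing a lysate removes differences between cultures.
5. Blot equal amounts on one gel beside an untagged control. Include faint, low bands in your search, as membrane proteins can run about a fifth under their predicted mass.
6. Adopt room temperature if it wins repeatedly, or use either when both work.
7. Send the construct for redesign only after both lanes are blank and you have checked transfer, sequence and immunofluorescence.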